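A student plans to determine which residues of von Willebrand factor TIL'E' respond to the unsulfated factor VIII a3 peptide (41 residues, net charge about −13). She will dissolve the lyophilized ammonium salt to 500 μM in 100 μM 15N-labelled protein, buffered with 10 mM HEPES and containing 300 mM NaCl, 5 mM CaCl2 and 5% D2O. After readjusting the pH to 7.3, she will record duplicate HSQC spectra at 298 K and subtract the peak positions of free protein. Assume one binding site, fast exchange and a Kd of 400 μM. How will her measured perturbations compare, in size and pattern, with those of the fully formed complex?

The size follows from occupancy. With 100 μM protein, 500 μM peptide and a Kd of 400 μM, the binding quadratic gives 53 μM complex, leaving 447 μM peptide free. In fast exchange, each peak moves that same 53% of the way to its bound position.

If her map turned out wrong despite matching duplicates and pH, I would look at what arrives with the peptide, since the free protein reference lacks it. Thirteen counterions per peptide add about 6.5 mM ammonium, and salt changes can move amide peaks. However, the buffer already has an ionic strength near 320 mM. Counting the peptide's charges as separately screened groups, the increase is only about 2%, or a little more with residual salt and pH adjustment. That should move peaks by roughly a few thousandths of a ppm at most, against binding shifts typically of several hundredths or more. It would take tens of millimolar extra salt to compete.

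The acidic peptide could also take up calcium, but even one ion per peptide would remove only a tenth of the 5 mM present, and such binding should be weak in 300 mM NaCl. Neither effect is likely to create a false patch.

She should therefore see essentially the same pattern as in the fully formed complex, with the same directions and ranking of shifts, at about 53% of their size. Multiplying by about 1.9 estimates the bound values. The weakest responses may fall below detection, but the main responding residues should be identified correctly.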